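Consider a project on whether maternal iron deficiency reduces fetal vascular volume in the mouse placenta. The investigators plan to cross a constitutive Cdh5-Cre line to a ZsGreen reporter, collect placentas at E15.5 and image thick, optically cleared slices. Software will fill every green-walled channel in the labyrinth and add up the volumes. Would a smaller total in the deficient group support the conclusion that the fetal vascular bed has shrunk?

The total supports that conclusion only if the green walls belong to fetal vessels. In Cdh5-CreERT2; Ai14 placentas induced at E10.5 and examined at E12.5, many do not. The reporter marks endothelium, but also sinusoidal trophoblast giant cells and syncytiotrophoblast layer I, which border maternal blood. With a different driver, reporter and stage, this is a risk to check. If it applies, the software would fill both circulations, and narrower maternal spaces could pass for lost fetal vessels.

Before clearing, reserve tissue from both diet groups and from Cre-negative conceptuses. Stain sections for the layer I marker MCT1 (1:200) and the endothelial marker Endomucin (goat antibody, 1:200), and image them with the reporter. Green MCT1-positive, Endomucin-negative cells found only in Cre-positive tissue are labeled trophoblast. Fluorescence without Cre is background or leak.

If endothelium is well labeled and MCT1-positive cells are unlabeled, fill the green channels as planned. Otherwise, stain the slices for Endomucin and calculate fetal volume from the channels that it outlines.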